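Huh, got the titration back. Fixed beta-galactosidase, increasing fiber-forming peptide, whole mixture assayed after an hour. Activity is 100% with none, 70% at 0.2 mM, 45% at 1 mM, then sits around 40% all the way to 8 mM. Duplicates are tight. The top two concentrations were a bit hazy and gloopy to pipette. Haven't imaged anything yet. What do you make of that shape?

It looks like saturable binding, with essentially all the enzyme associated with peptide by about 1 to 2 mM and the bound form working at roughly 40% of the free rate. Because you assayed the whole mixture, that 40% reflects activity and doesn't measure how much is bound. The haze and viscosity suggest assembly, but they are unlikely to explain the loss, which was complete well before they appeared.

There are three readings worth testing, likeliest first:

1. The enzyme is all bound and works more slowly, through altered conformation, local charge or poorer substrate access. The remaining activity should then pellet with the fibers.
2. Unassembled peptide is the inhibitor, and the fibers themselves may be harmless. The free peptide concentration levels off once fibers form, which could also give a plateau. Fiber-free filtrate should then inhibit fresh enzyme. The enzyme may still bind the fibers, so activity in the pellet doesn't rule this out.
3. About 60% is inactivated and the rest remains free. This is less likely, since more peptide should capture the remainder, but it would leave the activity in the supernatant with much of the enzyme protein in the pellet.

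I'd repeat 0, 0.2, 1 and 4 mM, spin hard, and assay the whole mixture, supernatant and resuspended pellet, running the fractions on a gel too. Alongside, add enzyme to matched amounts of fibers that you have preformed, pelleted and resuspended in fresh buffer. If those spare the activity, free peptide was the likely cause, and you should load that way. Include peptide-only blanks for scattering, and check the pH, since peptide stocks often carry TFA. Image the 0.2 and 1 mM samples if you can, to see whether fibers appear where activity falls.

Then compare substrate curves at 0 and 2 mM. If extra substrate restores the rate, access or apparent affinity is the issue, and better dispersed fibers may help. If the maximum rate stays low even on washed, preformed fibers, try a tether with a spacer.

If the activity pellets and immobilization is your aim, 40% is usable. I'd work at about 2 mM, on the plateau and still easy to pipette.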